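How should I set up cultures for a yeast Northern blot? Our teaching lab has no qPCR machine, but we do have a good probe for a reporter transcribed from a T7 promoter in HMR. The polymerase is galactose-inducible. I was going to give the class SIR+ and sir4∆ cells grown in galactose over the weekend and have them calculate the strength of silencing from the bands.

Induce on the day of harvest. Silenced DNA resists T7 polymerase early but leaks over time, so weekend cultures may give deceptively similar bands. Use galactose-free plates, grow in 2% raffinose to OD600 0.7, and add galactose to 2%. Run lanes for 0, 0.5, 1, 2, 4 and 8 hours. Correct for loading, divide the sir4∆ band by the SIR+ band, and label each ratio with its time. Look for clear contrast around two hours. If SIR+ is invisible, find your detection limit by diluting sir4∆ RNA and report a minimum repression.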